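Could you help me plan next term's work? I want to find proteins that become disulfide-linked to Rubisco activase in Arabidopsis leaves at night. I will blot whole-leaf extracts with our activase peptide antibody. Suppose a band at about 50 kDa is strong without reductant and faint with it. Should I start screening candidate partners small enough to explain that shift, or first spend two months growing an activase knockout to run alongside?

Such a band can arise without any complex. On Arabidopsis activase blots, omitting reductant strengthens a signal at the Rubisco large subunit (RbcL), probably through nonspecific antibody binding. Grow the knockout first, or you could be screening for a partner that does not exist. Overlay your signal on a total-protein stain, and provisionally call it background if it coincides with RbcL. Then run unreduced knockout and wild-type extracts with equal RbcL loading. A band persisting at full strength is off-target. Screen partners only if it disappears and you independently show that it contains activase.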